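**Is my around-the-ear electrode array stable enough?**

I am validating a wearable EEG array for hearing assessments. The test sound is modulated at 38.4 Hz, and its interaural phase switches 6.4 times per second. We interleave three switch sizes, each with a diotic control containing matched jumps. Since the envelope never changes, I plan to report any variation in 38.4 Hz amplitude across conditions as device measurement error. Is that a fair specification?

Your data arise from two brain responses adding at the electrodes. One follows the envelope. The other repeats with each switch and has harmonics, the sixth of which is exactly 38.4 Hz. A small harmonic of amplitude H and relative phase φ moves that peak by about H cos φ, and H may depend on switch size. You could therefore blame the device for physiology. Switching may well raise the peak, although isolated phase changes can suppress it.

Run the validation at 76.8 Hz modulation instead, where the harmonics should have mostly died away. Support for this is thin and comes from a conventional mastoid channel, so verify it on your array.

At either rate, average complex spectra from five-second epochs and inspect the harmonics in all conditions, particularly 6.4 Hz either side of the modulation frequency. Switching peaks there that rival the difference between conditions suggest overlap, without proving it. Neither longer epochs nor subtracting magnitudes will remove it. In that case, assess envelope repeatability from diotic trials, and report nonharmonic noise and artifact rejection rates.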